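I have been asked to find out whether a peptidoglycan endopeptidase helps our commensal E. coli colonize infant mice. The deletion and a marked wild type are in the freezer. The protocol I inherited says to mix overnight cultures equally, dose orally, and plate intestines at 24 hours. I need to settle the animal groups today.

I need two groups, one given both strains in stationary phase and one given both in exponential phase. A wall mutant can regain normal shape overnight and might not divide until it is past the bile, hiding even a defect of tens of fold. That rests on little evidence, so I'll image my own inocula too. I'll match viable doses by plating, divide each pup's recovered mutant/wild-type ratio by its inoculum's ratio, and compare the logs between groups. I won't call the enzyme unimportant unless both indices sit near one.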